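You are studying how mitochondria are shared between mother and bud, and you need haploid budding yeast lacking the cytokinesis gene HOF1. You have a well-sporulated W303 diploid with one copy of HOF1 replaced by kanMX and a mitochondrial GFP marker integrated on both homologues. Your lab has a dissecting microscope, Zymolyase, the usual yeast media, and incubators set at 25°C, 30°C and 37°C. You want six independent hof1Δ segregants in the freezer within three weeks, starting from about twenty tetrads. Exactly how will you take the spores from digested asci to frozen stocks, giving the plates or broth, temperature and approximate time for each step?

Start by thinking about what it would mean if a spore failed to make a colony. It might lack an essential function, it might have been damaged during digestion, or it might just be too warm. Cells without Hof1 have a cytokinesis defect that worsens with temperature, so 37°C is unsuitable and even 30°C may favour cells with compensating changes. The assumption so far is that, with gentle digestion, temperature alone decides whether a mutant spore lives. That leaves out the agar underneath it. You would have no reason to suspect ordinary rich medium, and thinking harder would not supply one. It took experiments on W303 hof1Δ to find, on evidence that is still limited, that its spores usually die on YPD even at 25°C, though most grow on synthetic glucose medium. Why is unknown. On a trial YPD plate, the sign would be tetrads with just two survivors, both lacking kanMX. Rescued mutants remain very slow on YPD, so the choice matters right up to freezing.

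To limit that risk, stay on synthetic glucose medium with complete supplements, including adenine, at 25°C. Digest with Zymolyase for about 10 minutes, dissect, and wait 4–7 days, expecting mutants to be smaller than their sisters. Find six deletants from different tetrads by colony PCR. Patch them on the same medium for 3–4 days, grow in synthetic broth for about two days, and freeze in 15% glycerol at −80°C promptly, before suppressors can accumulate.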